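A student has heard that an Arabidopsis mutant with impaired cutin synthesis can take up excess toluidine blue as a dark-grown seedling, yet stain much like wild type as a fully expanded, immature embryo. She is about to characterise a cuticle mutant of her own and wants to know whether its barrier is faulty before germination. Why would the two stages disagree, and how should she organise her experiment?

**Question 1. What causes the disagreement?**

The disagreement is real in at least one cutin-biosynthesis mutant, but its cause has not been settled. Rapid growth after germination might strain a cuticle that was already weak. Alternatively, the affected enzymes might matter mainly after germination. Her design need not depend on either idea. What matters is that such a mutant, as a seedling, resembles one whose embryos really do leak, so seedlings alone cannot tell her which kind she has.

**Question 2. What should she do to test the barrier before germination?**

She should stain the embryos themselves. She marks flowers at anthesis and picks a harvest age at which wild-type embryos are fully expanded, still immature, and able to exclude dye. She dissects same-age siliques of her mutant, wild type and a leaky line such as ale1-4, discarding injured embryos. She also confirms that stages match, because wild-type uptake first falls noticeably at mid torpedo and goes on falling.

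To begin with, she submerges the embryos in baskets for one minute in 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, then rinses them five times in excess tap water. If wild type stains or ale1-4 does not, she corrects the staging, handling or dye. Otherwise she scores about 30 embryos per line.

For supporting evidence, she gives plated, stratified seeds six hours of light and four days of darkness, floods them with the same stain for one minute, rinses gently and scores the cotyledons.

**Question 3. How should she act on the results?**

If both stages leak, she reports an embryonic barrier defect and can use seedlings for routine scoring. If only seedlings leak, she stains fresh embryos for longer beside wild type, as one minute could overlook a slight defect. Unless a difference then emerges, she reports leakage that is detectable only later, and makes no claim that the embryonic cuticle is normal.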